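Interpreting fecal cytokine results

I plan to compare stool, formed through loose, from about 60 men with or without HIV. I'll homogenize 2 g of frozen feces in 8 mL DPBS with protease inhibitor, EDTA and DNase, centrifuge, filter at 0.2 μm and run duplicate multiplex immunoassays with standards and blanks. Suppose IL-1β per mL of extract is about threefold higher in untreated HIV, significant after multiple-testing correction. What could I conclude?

If this result were misleading despite good standards, blanks and duplicates, the likeliest cause would lie in the stool itself, which those controls do not represent.

Fixed wet mass contains variable water. Going from roughly 75% to 87% water halves the solids but changes the extract's liquid volume by only a few percent. If untreated men have looser stools, dilution would tend to shrink their excess. Creating a threefold rise would require their samples to contain about three times the solids, which is implausible.

Fecal matrix can also suppress antibody binding, and proteases can destroy cytokine before extraction. Either would need to differ about threefold between groups. Fivefold dilution, freezing and inhibitors make that less likely, although faster transit could preserve somewhat more IL-1β. Spike recovery in both groups and comparison within stool consistency categories would help size these contributions.

Provided values lie within the quantifiable range, the supported conclusion is that untreated HIV is associated with about threefold more extractable, immunoreactive IL-1β per gram of wet stool in these men, consistent with greater intestinal inflammation. The comparison does not establish daily output, cytokine bioactivity or HIV itself as the cause.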